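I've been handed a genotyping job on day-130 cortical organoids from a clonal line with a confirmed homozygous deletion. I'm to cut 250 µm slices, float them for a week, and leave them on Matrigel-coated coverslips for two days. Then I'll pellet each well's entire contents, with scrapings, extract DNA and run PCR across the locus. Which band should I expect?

The tissue has a long wait before its final step, and living things bring the effects of a wait along with them. Acinetobacter bacteria grown without shaking later build more biofilm than shaken ones, even when diluted to equal density. My slices may likewise be changed by their week afloat, and could fail to stick, possibly because the cut face heals.

But that can only mislead me if the readout depends on sticking. Mine doesn't, since loose and attached tissue go into one tube and have the same genotype.

If I wanted outgrowth, I'd cut on plating day, allow 1–3 hours of recovery and put up with a dead core. For this job I'll keep the week in suspension, harvest as written, and expect only the shorter deletion band.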